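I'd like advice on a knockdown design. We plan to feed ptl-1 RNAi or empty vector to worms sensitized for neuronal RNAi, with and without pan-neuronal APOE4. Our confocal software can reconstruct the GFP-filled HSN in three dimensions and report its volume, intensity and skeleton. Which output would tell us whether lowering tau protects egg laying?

Use the skeleton to score kinks and hooks between soma and vulva, blind, in sterilized day 3 adults lying on their sides. Despite resembling guidance faults, these increase with adult age and track internal hatching. Deleting ptl-1 partly suppresses both, but itself alters soma appearance, making volume and intensity poor choices.

Separately record blebbing, beading and missing processes or cells, verifying absences without relying on GFP.

The rescue is known for the deletion, so check your knockdown against internal hatching in fertile worms. Keep only readouts that order all four conditions as hatching does.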